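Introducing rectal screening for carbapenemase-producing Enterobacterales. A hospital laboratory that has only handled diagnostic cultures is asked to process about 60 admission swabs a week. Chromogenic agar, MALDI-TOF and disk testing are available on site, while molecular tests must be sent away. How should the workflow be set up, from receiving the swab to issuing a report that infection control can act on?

I'd use chromogenic culture and add a lateral flow test for KPC, NDM, VIM, IMP and OXA-48-like enzymes, giving infection control a next-day answer.

Check swabs for visible faecal material and plate on the day of receipt, including weekends, using agar that also recovers OXA-48 producers. Incubate at 35 to 37°C for 18 to 24 hours, or as the manufacturer directs. Report plates without suspect growth as "CPE not isolated".

Identify each colony type by MALDI-TOF. For Enterobacterales, run the lateral flow test and set up a purity plate with meropenem, ertapenem and temocillin susceptibility tests. Investigate meropenem zones below the EUCAST screening cutoff of 28 mm, since producers can test clinically susceptible. Use the modified carbapenem inactivation method (mCIM) for suspicious lateral flow negatives. It can also replace the kit cheaply, but adds a day. Its heavy inoculum occasionally lets a weak chromosomal β-lactamase test positive, so treat a carbapenem-susceptible isolate positive only by mCIM as unresolved, keeping precautions until the reference laboratory settles it.

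Phone positives immediately and report the species and enzyme, advising isolation and contact precautions. Report unresolved isolates as "Presumptive CPE, confirmation pending" so precautions can start. Freeze and refer each patient's first isolate and any discrepancies.

Before launch, verify the process with known producers, including OXA-48, and a negative control, then check each agar lot. Agree who takes weekend calls and which high-risk patients need repeat swabs, because one negative doesn't exclude carriage.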